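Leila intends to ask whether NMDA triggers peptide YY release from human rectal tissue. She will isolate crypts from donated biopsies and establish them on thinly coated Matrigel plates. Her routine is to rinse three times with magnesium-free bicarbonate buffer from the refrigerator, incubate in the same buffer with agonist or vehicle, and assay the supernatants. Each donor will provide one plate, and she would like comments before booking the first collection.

The main risk is that Leila will wash away her donors' cells. Primary gut crypts that have settled in adherent culture can detach rapidly in Mg²⁺-free buffer, the usual choice for unblocking NMDA receptors. She should treat this as a possibility to test in her human rectal cultures before relying on any peptide YY value.

The favored explanation, that integrins cannot keep their grip without Mg²⁺, remains unproven. Her routine also contains two other possible causes: refrigerated rinses can soften Matrigel, and bicarbonate can drift alkaline outside CO₂. She should warm the buffer and control its pH from the outset.

I recommend devoting spare wells from the first plate to three groups. One stays in warm medium. The other two undergo all the rinses and the full incubation, with either 0 or 1.2 mM MgCl₂ and no other difference. She should count attached crypts in marked fields, then return to those fields at the end. This will tell her whether attachment depends on Mg²⁺, though not whether integrins are involved.

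Good retention in both buffers would let her omit Mg²⁺, once viability and secretion are confirmed. Excess loss in both, relative to medium, would call for better temperature, pH, coating or rinsing, followed by another test.

Loss in the Mg²⁺-free group alone means keeping Mg²⁺ in. Her first attempt should be 1.2 mM during both rinsing and stimulation. No concentration is established as a safe floor, so she should then compare 1.2, 0.6, 0.3 and 0.1 mM for attachment, viability and basal release. If every reduction fails, she can try relieving the block with a modest rise in KCl, matched in vehicle wells because it provokes secretion too. Remaining Mg²⁺ may still block many channels, so a null result would not show that receptors are absent.

GLUTag cells tolerate Mg²⁺-free buffer, but a mouse GLP-1 model cannot answer her question about human peptide YY. She should stay with the biopsies, run the attachment comparison first, and use the lowest Mg²⁺ concentration her crypts tolerate.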